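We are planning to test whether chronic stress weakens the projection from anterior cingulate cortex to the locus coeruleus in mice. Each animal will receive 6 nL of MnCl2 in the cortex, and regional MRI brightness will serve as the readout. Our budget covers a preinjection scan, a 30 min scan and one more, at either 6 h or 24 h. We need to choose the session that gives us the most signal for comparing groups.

Let C be a target's excess manganese. Approximately, dC/dt = J(t) − kC, where J is supply and k is the clearance rate constant.

Distance delays J by path length divided by speed, roughly 8 mm ÷ 5 mm/h, or under two hours. It therefore cannot justify waiting overnight.

As the deposit empties, J drops below kC and direct targets fade. The nearer pallidus and nigra can keep gaining, possibly because the loaded striatum sustains their J.

Choose 6 h for the locus coeruleus. Evidence is limited and stress could alter transport, so pilot both times in each group.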